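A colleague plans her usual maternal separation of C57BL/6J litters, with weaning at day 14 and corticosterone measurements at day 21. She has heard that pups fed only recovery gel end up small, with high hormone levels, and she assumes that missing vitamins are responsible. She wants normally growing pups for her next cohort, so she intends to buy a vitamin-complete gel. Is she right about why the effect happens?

The effect is real, but her explanation is unproven. Recovery gel alone does reduce weight and raise corticosterone by day 21. It lacks vitamins and is low in protein and fat, yet the pups may simply eat too few calories, in which case added vitamins might not help. Moistened complete chow keeps both measures close to those of dam-reared pups. She should feed moistened PicoLab 5058 from day 14, expect little or no hormone rise, and document the diet as part of the treatment so that every cohort receives the same.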